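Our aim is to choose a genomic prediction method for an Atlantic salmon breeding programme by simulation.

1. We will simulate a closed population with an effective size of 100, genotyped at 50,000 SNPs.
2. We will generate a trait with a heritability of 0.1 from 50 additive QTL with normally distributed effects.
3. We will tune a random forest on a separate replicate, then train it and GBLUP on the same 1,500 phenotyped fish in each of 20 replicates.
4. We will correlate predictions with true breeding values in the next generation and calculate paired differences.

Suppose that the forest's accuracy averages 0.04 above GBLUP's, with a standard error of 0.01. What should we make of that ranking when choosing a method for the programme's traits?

A gain of 0.04 with a standard error of 0.01 is unlikely to be simulation noise. I can also set aside leakage, because the forest is tuned on a separate replicate and judged against true breeding values in a new generation. Both methods see the same fish, so a lucky training set doesn't explain it either. I would believe that the forest wins in this simulation.

What holds my attention is the choice of 50 QTL. It gives us a trait to predict, but it also decides which method's assumptions come closer to the truth. With normally distributed effects and varying allele frequencies, a handful of those loci will carry much of the genetic variance. The largest might explain one or two percent of phenotypic variance, which 1,500 fish could begin to reveal, and an effective size of 100 should leave it well tagged by nearby SNPs. A forest can concentrate its splits on such markers, whereas GBLUP shrinks every marker under the same prior. All 20 replicates share this recipe, so the standard error says nothing about how much the result depends on it.

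Could the forest be capturing interactions that GBLUP misses? There are none in this purely additive trait, so selective use of markers is my likeliest explanation. If so, a linear method that selects markers, such as BayesB, might do as well or better. Nor does the low heritability make the trait representative of difficult traits generally, since it sets the amount of noise and says nothing about the number of genes.

That matters because growth and many disease resistance traits in salmon are likely to involve very many small effects. There I would expect the forest's lead to shrink or reverse, although it could survive for a trait with a major locus. I am fairly confident of that direction, and much less sure where the crossover lies.

I would read the ranking as applying to a trait with few QTL, and would not choose the programme's method from it yet. I would repeat the comparison with 50, 500 and 5,000 QTL at the same heritability, retuning the forest each time and including BayesB, then choose from the scenarios that best resemble each real trait.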